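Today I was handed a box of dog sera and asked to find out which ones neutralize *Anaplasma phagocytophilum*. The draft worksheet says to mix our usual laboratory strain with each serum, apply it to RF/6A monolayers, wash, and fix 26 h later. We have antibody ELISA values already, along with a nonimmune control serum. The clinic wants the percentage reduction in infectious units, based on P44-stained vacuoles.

I need each vacuole to stand for one infectious unit that escaped neutralization. At 26 h that will not hold, because exocytosis begins near 18 h, emptying the first vacuoles and seeding others. Counts could fall to about a quarter, and I cannot assume the error cancels between sera.

Since exit depends on bacterial protein synthesis, I will put 105 µM chloramphenicol (34 µg/ml) into all wells at 16 h, controls included. Entry will be long finished, so this will not interfere with neutralization. The drug stays until I fix at 26 h with ice-cold methanol for 10 min.

Free bacteria decay quickly in warm medium, so I also need fresh inoculum and identical serum incubation times.

I will choose a dilution giving controls fewer than 50 vacuoles per 40× field, then average DAPI- and P44-positive vacuoles over four fields. Percent neutralization is 100 × (1 − test mean ÷ control mean).

If I see clusters of single-bacterium vacuoles instead of full ones beside the nucleus, I will suspect the block and rerun the plate.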